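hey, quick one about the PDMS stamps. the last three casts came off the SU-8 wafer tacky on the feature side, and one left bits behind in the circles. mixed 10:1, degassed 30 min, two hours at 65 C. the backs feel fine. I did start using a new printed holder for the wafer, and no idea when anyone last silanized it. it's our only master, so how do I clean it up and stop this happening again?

The printed holder is my bet, especially if it's resin. Those prints release compounds that poison the platinum catalyst, and firm backs suggest your mix and bake are fine. Worn silane could add to the sticking, but wouldn't make PDMS tacky. The master is probably recoverable.

1. Retire the holder and use a foil-lined glass dish. To confirm the cause, cure a little PDMS against the holder and some on clean foil, in separate covered dishes. If only the holder sample is tacky, you have your answer. If both are, try a fresh kit and avoid latex gloves.

2. Rinse the wafer with isopropanol, blow it dry and inspect the circles under a microscope. Repeat with short soaks for oily residue. Avoid scraping, sonication and acetone, which can lift SU-8, and piranha, which destroys it.

3. Pour fresh 10:1 PDMS about 5 mm thick, cure overnight at 65 C, cool fully and peel slowly. This often pulls the leftovers out, though it may take two or three rounds. Stop if it grips hard.

4. If bits remain, ask your cleanroom about a silicone remover, and test it on an unimportant feature first, since it can undermine SU-8.

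5. Silanize once it's clean, so you aren't coating the residue. Put the wafer in a vacuum desiccator with about 20 µL of perfluorooctyltrichlorosilane in a separate dish for an hour, then bake at 65 C for 30 minutes. Use a fume hood, as it releases HCl. Water should bead strongly on the bare silicon afterward.

Throw out the three tacky casts, because they'll transfer uncured silicone when you stamp. If you need that holder, thorough washing, UV post-curing and a day or two at 60 C often help, but repeat the cure test first. Remaking it in aluminum is surer.

Use your first good cast to make an epoxy or polyurethane replica mold, so your only master can stay in its box.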